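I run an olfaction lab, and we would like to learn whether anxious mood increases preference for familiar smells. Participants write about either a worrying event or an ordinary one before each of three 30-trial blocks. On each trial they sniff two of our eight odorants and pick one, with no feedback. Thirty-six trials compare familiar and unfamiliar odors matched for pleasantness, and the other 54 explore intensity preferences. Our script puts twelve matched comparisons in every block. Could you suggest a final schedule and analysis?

Fill the first block with 30 matched comparisons, and put the remaining six at the very start of the second. Writing again may restore reported anxiety without restoring its influence on choices, so your current script spends two thirds of its important trials where the effect may be much smaller. Run the intensity trials afterward, and expect them to understate any mood effect.

To compare schedules, calculate the surviving share of the effect as R = w₁ + w₂λ + w₃λ². Each w is a block's share of matched comparisons, and λ is the fraction retained per block. Assuming λ = 0.45, your script gives 0.55 and the revision gives 0.91. Because recruitment scales roughly as 1/R², your version needs nearly three times as many people.

Preregister the first-block contrast as primary. Counterbalance odor pairs across the two blocks, and fit a mixed-effects logistic regression with group, block and their interaction, coding block one as zero.

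Support for this decline is limited, and odors may behave differently. Try λ = 0.7 too, and plot pilot choice differences by block.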